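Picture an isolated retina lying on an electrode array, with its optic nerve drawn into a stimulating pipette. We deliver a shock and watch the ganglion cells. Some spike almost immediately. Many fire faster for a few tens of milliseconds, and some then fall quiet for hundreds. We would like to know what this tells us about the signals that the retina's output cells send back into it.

You will want to say that the speeding up spreads through gap junctions, especially if a cell has no antidromic spike and shocking the bath does nothing. But a cell whose own excitability was altered by nerve stimulation could pass both checks.

So treat the fast firing and the quiet period as two questions. Measure each against the 320 ms before the shock, add 100 µM meclofenamic acid to block the junctions, and measure the same cells again. Expect the quiet period to go and the fast firing to stay. That loss is your evidence that the drug worked, which makes coupling alone a poor explanation for whatever is left.

In a separate run, block inhibition with 100 µM picrotoxin and 1 µM strychnine. Losing the quiet period again suggests feedback through coupled inhibitory amacrine cells.

Have we proved that the fast firing is intrinsic? We have only made it plausible. The block could be partial, and excitatory synapses and efferents remain untested. The evidence is also sparse and comes from salamander, so run both treatments in your own species.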